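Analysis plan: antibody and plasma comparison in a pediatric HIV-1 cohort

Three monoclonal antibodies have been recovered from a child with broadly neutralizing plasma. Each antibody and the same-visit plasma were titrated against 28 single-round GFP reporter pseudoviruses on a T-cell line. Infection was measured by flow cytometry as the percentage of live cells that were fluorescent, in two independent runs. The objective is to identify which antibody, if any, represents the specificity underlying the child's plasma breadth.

Candidates will not be ranked by IC50 coverage until their curves have been examined. An antibody may share the plasma's target but remove only 30–40% of fluorescent cells at saturation. IC50 scoring would treat that as no activity, and higher doses would not correct it.

1. Curve fitting. After background subtraction, inhibition will be calculated as 100 × (1 − treated GFP frequency/virus-only GFP frequency). We will fit y = T/[1 + (m/c)^h], with concentration c, midpoint m and slope h. The plateau T will be estimated freely.

2. Endpoint. If several curves level off near or below 50%, the whole panel will be scored by IC20 = m × [20/(T − 20)]^(1/h). This marks an absolute 20% reduction in infection. Sensitivity requires T above 20 and dose-dependent inhibition reaching 20% by the top dose in both runs. If responding curves approach complete inhibition, IC50 will be retained.

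3. Threshold validation. The evidence for 20% is narrow, and cytometry has its own counting noise. An irrelevant antibody and weakly neutralizing antibodies will therefore be run on all viruses at the same concentrations. The former must yield no IC20, and the latter must not become broad. If noise crosses 20%, the threshold will be raised above control scatter. It will be locked before any comparison with plasma.

4. Concordance. Each antibody's calls will be tabulated against plasma ID50 above 100. Spearman's correlation between IC20 and ID50 will include resistant viruses, tied at the lowest potency. Substantial overlap with a strong negative correlation will count as support, regardless of IC50 coverage.

5. Confirmation. Existing epitope-mutant reporters that resist a candidate must also show reduced plasma sensitivity.

6. Reporting. We will list every maximum inhibition and give breadth at IC20, IC50 and IC80, without inferring protection. A matching antibody that plateaus below 50% cannot itself explain the ID50. More potent lineage members will be presented as a hypothesis unless isolated.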